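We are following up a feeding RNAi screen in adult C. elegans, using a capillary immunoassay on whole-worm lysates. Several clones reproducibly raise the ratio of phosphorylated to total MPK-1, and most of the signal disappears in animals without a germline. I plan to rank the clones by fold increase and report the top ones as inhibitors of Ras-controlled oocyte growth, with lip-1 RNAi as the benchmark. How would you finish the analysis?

Feed each candidate clone to both activated let-60 and weak mpk-1 worms, and classify it by oocyte size. Include wild type and empty-vector controls, confirm knockdown, and work at both 20 and 25 °C. Depleting an inhibitor should aggravate the small Ras oocytes and ease the large mpk-1 oocytes. The converse identifies a gene that promotes this output.

Your ratio cannot make that distinction, because lysis erases location. Small oocytes under activated Ras are attributed to signaling that starts in early pachytene. Loss of rskn-1 adds phospho-MPK-1 at the loop but acts genetically like reduced signaling, so you could classify a similar hit backward.

Next, recover the spatial information. Tag control and depleted gonads with different marker antibodies, stain them together for dpMPK-1, and set exposure on the control. Record early pachytene, midpachytene, loop and proximal oocyte signals, then check HTP-1 phosphorylation.

Treat lip-1 as another unknown. Laboratories disagree on which way its loss moves germline dpMPK-1, and low bulk signal can coexist with extra MPK-1-dependent apoptosis after DNA damage.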